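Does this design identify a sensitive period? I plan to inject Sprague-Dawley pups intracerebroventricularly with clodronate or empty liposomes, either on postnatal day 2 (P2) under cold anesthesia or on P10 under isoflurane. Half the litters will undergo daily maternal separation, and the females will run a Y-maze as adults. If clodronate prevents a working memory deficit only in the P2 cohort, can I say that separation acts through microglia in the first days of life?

Best answer: Not yet, because your control behaves differently at the two ages. Compared with saline, empty liposomes given on P2 lower the percentage of amoeboid microglia in frontal cortex a day later. On P10 they cause no detectable shape change. The deficit you prevent could therefore depend partly on the liposomes or the newborn procedure, although that connection is unproven. Add saline-injected and uninjected females, both separated and normally reared, at each age. Blame separation alone only if it also impairs the uninjected rats.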